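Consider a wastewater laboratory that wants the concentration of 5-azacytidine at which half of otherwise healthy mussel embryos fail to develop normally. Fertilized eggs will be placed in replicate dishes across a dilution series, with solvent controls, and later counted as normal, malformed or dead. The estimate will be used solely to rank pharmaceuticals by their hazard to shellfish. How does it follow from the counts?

Let an embryo develop normally with probability N(0) in solvent, and escape drug injury with probability S(c) at concentration c. The expected normal fraction is then N(c) = N(0) × S(c), so the fraction harmed is 1 − N(c)/N(0).

Reading this as demethylation would be unsound, since cytidine analogs damage some early invertebrate embryos while removing little methylation. Here, however, harm itself is the quantity wanted, and the equation holds whatever causes it. No methylation assay is needed. Fit the ordinary concentration-response curve and report where S(c) equals 0.5, with its confidence interval.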